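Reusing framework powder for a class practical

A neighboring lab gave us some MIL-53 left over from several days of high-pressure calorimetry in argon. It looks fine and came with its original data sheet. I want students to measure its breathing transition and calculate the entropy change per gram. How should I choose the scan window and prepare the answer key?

Best answer: Most people would copy the data sheet, but it predates the argon. Gas entering flexible pores can lastingly move a transition by tens of kelvin within hours and deactivate much of the powder, partly through dense polymorph formation. That evidence comes from nitrogen in ZIF-4, so check yours. Find the peak again with a wide ambient-pressure scan, and quantify phases by diffraction above and below it. Base the window and key on those measurements. Students will measure ΔS per total mass; dividing by 1 − w(dense) − w(untransformed), using mass fractions, gives the active material's value.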